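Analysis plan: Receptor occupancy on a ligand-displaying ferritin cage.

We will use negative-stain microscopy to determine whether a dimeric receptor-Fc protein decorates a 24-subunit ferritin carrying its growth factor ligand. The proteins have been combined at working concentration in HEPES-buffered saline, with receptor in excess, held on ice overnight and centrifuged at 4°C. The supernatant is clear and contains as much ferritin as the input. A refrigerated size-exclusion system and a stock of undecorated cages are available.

We will purify the supernatant by the standard cold procedure. A different route is needed when a multivalent ligand and an Fc-fusion receptor precipitate together on ice, as BAFF 60-mer and atacicept do. There, the supernatant holds little except free receptor, and the pellet must be redissolved and chromatographed at room temperature. Our cages remain fully in solution after chilling and spinning at working concentration, so there is no lost material to recover.

1. We will equilibrate the refrigerated column in the sample buffer and run cages alone and receptor alone to establish where each elutes.
2. We will inject the supernatant under the same conditions, collect the early peak ahead of unbound receptor, and hold the fractions on ice.
3. We will examine fractions across that peak by SDS-PAGE. Binding will be supported if receptor accompanies the cages in fractions where it is absent from the receptor-only run.
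4. We will dilute the chosen fraction to about 20 µg/ml, apply it promptly to glow-discharged carbon grids and stain with 2% uranyl formate. Concentration will be adjusted if particles are crowded or sparse.
5. We will prepare undecorated cages in the same session and record both samples at the same magnification, sampling several grid squares.
6. We will measure the diameters of separate particles and count clumps independently. Early elution cannot by itself distinguish single complexes from aggregates, so that judgment will rest on the images.

We will report decoration if both proteins elute together and individual cages show outer density that the controls lack. Because Fc regions can be flexible and poorly defined in stain, we will not convert diameter into an exact number of bound receptors.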